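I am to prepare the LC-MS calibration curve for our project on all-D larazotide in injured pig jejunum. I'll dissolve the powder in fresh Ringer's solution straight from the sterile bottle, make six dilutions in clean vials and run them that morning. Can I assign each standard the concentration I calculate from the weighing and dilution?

The thing that could give me pause is this peptide's behavior on tissue. On ischemia-injured pig jejunum ex vivo, its glycine ends get removed despite the D-residues, and it survives only roughly twice as long as L-larazotide. That picture varies from lab to lab, so anyone dosing mucosa should follow the parent and its end-trimmed products in their own chambers.

My standards, though, go from powder to clean buffer to the instrument in one morning. They never meet mucosa or fluid that has bathed it, so there is no source of peptidases. A tissue time course would tell me nothing about these vials.

This is ordinary calibration, then. I'll correct the weighed mass for net peptide content, prepare dilutions spanning the expected sample range and add the same amount of internal standard to each. I'll run a blank, divert the early salts to waste, fit peak-area ratio against concentration and check the fit with an independently prepared control. I'll use the calculated concentrations as they stand.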